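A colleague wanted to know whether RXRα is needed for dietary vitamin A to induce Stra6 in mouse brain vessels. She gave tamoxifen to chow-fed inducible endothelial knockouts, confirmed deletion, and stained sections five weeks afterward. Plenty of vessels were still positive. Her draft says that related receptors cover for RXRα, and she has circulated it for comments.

The compensation claim is premature. These animals made Stra6 long before losing the receptor, and leftover expression could give the same picture weeks later. Her cohort addresses maintenance only.

To test induction, she should rear new litters without vitamin A from embryonic day 14, delete at four weeks, restore the vitamin at five, and stain at six. Mice kept depleted should show little signal, and refed Cre-negative controls should recover it. If both checks hold, a failed rise in knockouts indicates dependence, whereas a normal rise would justify investigating other receptors.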